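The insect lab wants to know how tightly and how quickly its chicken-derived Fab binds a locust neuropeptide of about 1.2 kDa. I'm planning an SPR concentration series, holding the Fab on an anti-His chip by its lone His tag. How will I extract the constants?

Some human Fabs held this way show association signals that bend downward at high antigen concentrations, especially with small peptides, despite double referencing. I'll allow for the same with this chicken Fab. Whole-curve 1:1 fitting cannot reproduce that bend.

Starting with the strongest injections, I'll remove everything from any bend to the injection's end, and fit the rise to y = Beq × (1 − exp(−kobs × t)), Beq being the plateau. The insect lab will get kon from the slope of kobs versus concentration, koff from a separate dissociation fit, and KD as koff/kon.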